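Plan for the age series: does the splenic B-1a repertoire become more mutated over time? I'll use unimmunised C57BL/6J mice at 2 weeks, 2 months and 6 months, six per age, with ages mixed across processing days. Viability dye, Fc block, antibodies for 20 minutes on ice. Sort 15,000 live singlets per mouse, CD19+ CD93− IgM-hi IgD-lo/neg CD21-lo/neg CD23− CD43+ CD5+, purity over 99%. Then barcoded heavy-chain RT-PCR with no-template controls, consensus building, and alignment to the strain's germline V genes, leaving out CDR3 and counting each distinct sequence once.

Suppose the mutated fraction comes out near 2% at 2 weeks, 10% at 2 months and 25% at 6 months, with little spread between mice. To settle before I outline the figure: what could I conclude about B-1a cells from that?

The panel has no GL7 or Fas to exclude germinal-centre cells, which are CD19+, IgD-low and often mutated, and can arise spontaneously as mice age. Could they supply the trend? They would also have to be IgM-high, CD43+ and CD5+, whereas they are typically CD5-negative and largely CD43-negative, and many have reduced or lost IgM. They are also scarce in unimmunised spleen, so very few should pass all the gates.

Sorting errors add fewer than 150 cells per 15,000, and only a small share of those would be germinal-centre cells. Counting each distinct sequence once gives rare cells somewhat more weight in a clonally expanded population, but a handful of strays cannot plausibly make up a quarter of the sequences, consistently across six mice. The gates are adequate.

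So I could conclude that the splenic B-1a heavy-chain repertoire becomes more somatically mutated with age, from about 2% of distinct sequences at 2 weeks to 10% at 2 months and 25% at 6 months, without deliberate immunisation. The 2-week value puts a ceiling of about 2% on technical background, which all ages share because processing days are mixed. Using the strain's own germline genes and omitting CDR3 keeps allelic and junctional differences out of the count.

For the figure, I'll plot the percentage of distinct sequences carrying V-region mutations against age, with one point per mouse and the mean for each group.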